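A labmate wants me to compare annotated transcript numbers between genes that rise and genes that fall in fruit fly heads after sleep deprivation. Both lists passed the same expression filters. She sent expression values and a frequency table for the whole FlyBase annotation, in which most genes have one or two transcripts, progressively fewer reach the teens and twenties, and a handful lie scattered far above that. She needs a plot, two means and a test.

Can I take these counts at face value? I couldn't if the annotation stopped keeping transcripts at some fixed number, since genes at that number might have more. That would show up as a hard edge in the distribution. Her genome-wide table fades out into scattered large values, so I have no reason to set any genes aside.

I'll plot the full range, average each complete list, and run a Wilcoxon test with labels permuted among similarly expressed genes. I'll call the numbers annotated transcripts, since actual isoform production may differ.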